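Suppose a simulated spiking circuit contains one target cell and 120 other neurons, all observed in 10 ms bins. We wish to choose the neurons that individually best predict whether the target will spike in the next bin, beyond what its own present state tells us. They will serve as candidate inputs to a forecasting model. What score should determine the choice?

Each bin of data arises as the circuit's activity either pushes a cell over threshold or leaves it silent. Write x for a candidate's present state, y for the target's present state and z for the target's next state, each zero or one. We assume that their joint probabilities stay constant through the run, which lets us pool bins.

First, count the eight combinations of x, y and z, and divide by the total to estimate p(x,y,z). Sums and ratios of these values give p(z|y) and p(z|x,y).

Second, measure forecasting error by logarithmic loss. Using only the target's present state, the smallest achievable average loss is

H(Z|Y) = −Σ p(y,z) log2 p(z|y).

Third, let the forecast use the candidate as well. The loss becomes

H(Z|X,Y) = −Σ p(x,y,z) log2 p(z|x,y).

Fourth, subtract to find the improvement:

T = Σ p(x,y,z) log2 [p(z|x,y) / p(z|y)].

This is transfer entropy. It is positive whether the candidate's spike raises or lowers the target's firing probability.

That property causes trouble when the aim is to locate excitatory synapses. In simulated networks, anticorrelated pairs that are mostly unconnected crowd the highest scores. For that task, one chooses a suitable lag, retains pairs whose joint state counts satisfy n11·n00 > n10·n01, and removes background, recovering several times as many connections in sparsely firing random models.

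Here the aim is prediction, and no step of the derivation required a synapse. A neuron whose spike reliably announces the target's silence reduces forecasting loss whether or not the two are connected. Discarding it would throw away the very information we set out to find.

We therefore compute T for all 120 candidates, leave it unsigned, and choose those with the largest values.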